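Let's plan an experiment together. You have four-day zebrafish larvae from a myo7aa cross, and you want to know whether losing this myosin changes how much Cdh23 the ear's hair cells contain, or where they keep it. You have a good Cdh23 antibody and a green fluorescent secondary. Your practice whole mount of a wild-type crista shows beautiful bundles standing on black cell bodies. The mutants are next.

A specialist would stop at those black cell bodies. Cdh23 is made there, and this is wild type! If mutants lost that pool, you would be comparing black with black. Their bundles can still stain, so you could miss the main phenotype entirely.

So we amplify. After the primary, wash, postfix and reblock. Then remember three layers, with washes between them. First comes biotinylated secondary, 1:250, overnight at 4°C. Second comes avidin premixed with biotinylated peroxidase, each 1:100 with no azide, for 25 minutes. Third comes fluorescent tyramide, 1:50, for 20 minutes. Stop in cold Tris-saline-Tween.

Practice on wild type until cell bodies stand out while the signal is still rising, then give mutants exactly the same development. Is that glow really Cdh23? Check Cdh23-deficient fish, and also try omitting the primary.

Keep your green secondary for scoring bundles in parallel, and compare the stains, because the evidence here is only qualitative. Finally, tyramide is nonlinear, so you may say "dimmer," but you may not say "threefold less protein."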